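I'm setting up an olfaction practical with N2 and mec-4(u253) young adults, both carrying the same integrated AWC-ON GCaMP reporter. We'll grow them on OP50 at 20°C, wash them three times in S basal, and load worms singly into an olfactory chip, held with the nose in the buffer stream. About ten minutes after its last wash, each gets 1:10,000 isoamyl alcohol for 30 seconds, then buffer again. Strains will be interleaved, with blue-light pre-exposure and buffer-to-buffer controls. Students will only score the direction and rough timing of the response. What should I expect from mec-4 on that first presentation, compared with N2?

Start with where the mutation acts. MEC-4 is a subunit of the mechanotransduction channel in the gentle-touch neurons, and u253 removes its function. AWC detects isoamyl alcohol in its own cilia, through receptors and cGMP-gated channels that don't require it. Losing touch input can alter olfactory circuits and behaviour through neuromodulation, and the chip does press on the body, so the strains may experience restraint differently. Such effects could adjust gain or downstream transmission, but offer no obvious way to reverse the sensory neuron's own response.

The worms' recent history is another candidate. Ten minutes after washing, they are newly off food, and AWC responds to the loss of bacterial odours. That should leave it with activity for isoamyl alcohol to suppress. Both strains share this history, and a first presentation carries no adaptation from earlier test pulses. Responses to illumination or valve switching are already covered by your pre-exposure and buffer controls.

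Then there is how faithfully fluorescence follows calcium. GCaMP has limited room to dim from a low baseline, so the decrease can look shallow, whereas a large rebound may approach the top of its range. A dilution of 1:10,000 is also a strong stimulus that could conceal modest differences in sensitivity. These limits would matter for comparing amplitudes, but neither turns a fall into a rise, and the shared integrated reporter imposes the same lag on both strains. Direction and rough timing should come through intact.

Expect mec-4 to look like N2. Fluorescence should fall within a few seconds of odour arrival, stay low during the 30 seconds, then rise sharply above baseline when buffer returns, peaking within roughly ten seconds and fading over tens of seconds. The removal response will usually be the easier part for students to see, and individual worms will vary in its size. I'd be very surprised by a strain difference in what they are scoring, so run the practical as you've described it.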